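# Preparing CIRCLE-seq libraries from scarce DNA

With mouse tail DNA, enzymatic fragmentation using KAPA HyperPlus yields more circles per microgram for Cas9 off-target mapping than sonication does. The standard sonication protocol calls for 25 µg of DNA per 250 ng of circles, which can make a biopsy seem too small. With the kit, as little as about 3.5 µg is enough, roughly a seventh of that input. Sonication can also fall far short of its nominal yield, and the gain can then exceed a hundredfold.

Yield depends on the fragmentation workflow, so a poor yield need not mean that you need more DNA. Why the enzymatic route recovers more is not established.

Keep the DNA in EDTA-free buffer as a precaution, and fragment it with the kit to an average of 300 bp, trying a short time course to set the digestion. End-repair, A-tail and ligate the uracil-containing stem-loop adapter. Treat with lambda exonuclease and exonuclease I, then USER and T4 polynucleotide kinase. Circularize at 5 ng/µL with T4 DNA ligase, and remove linear DNA with Plasmid-Safe DNase.

Before committing samples, take 3.5 µg of spare DNA through these steps and quantify the circles. With at least 250 ng, proceed. With less, inspect fragment size and ligation, then set the input per reaction to 250 ng divided by the fraction recovered. If you cannot run this pilot, use the kit with at least 3.5 µg per reaction.

Cleave 250 ng of circles in 100 µL of 1× NEB buffer 3 with 90 nM each of SpCas9 and guide. A-tail, ligate the hairpin adapter, treat with USER and amplify. Collect about 2 million 150 bp paired-end reads. The intended target should rank near the top.

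Hits are only candidates, and the enzymatic version's sensitivity for real off-target mutations is not established. A workable confirmation is amplicon sequencing of edited animals beside wild-type controls, with over 2,000 reads per site. Expect background indels of up to about 0.2% in both.

The yield gain is not established for other kits or tissues, or in direct comparison with well-performing sonication. Choose according to your situation:

- If sonication already recovers as much per microgram, or yields enough from plentiful DNA, keep it.
- If DNA is scarce or yield is low, switch to the enzymatic kit before collecting more tissue.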